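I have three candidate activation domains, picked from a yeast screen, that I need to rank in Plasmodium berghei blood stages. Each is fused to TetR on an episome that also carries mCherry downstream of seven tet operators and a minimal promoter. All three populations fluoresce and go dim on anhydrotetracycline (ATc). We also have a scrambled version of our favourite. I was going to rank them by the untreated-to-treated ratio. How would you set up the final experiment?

The most important addition is a line expressing TetR with nothing fused to it. TetR alone can drive a tet-operator reporter in P. berghei, and ATc removes that signal along with anything the domain adds. All three candidates could be inactive and still give convincing, repeatable ratios. Their performance in yeast only earns them a place on the shortlist.

1. Rebuild the candidates and the TetR-only control as single-copy integrants, with identical locus, promoters and reporter. Episome numbers vary between parasites and would confound the ranking.
2. Add wild-type parasites for autofluorescence, a fusion line without operators to test operator dependence, and a constitutive mCherry line for scale.
3. Confirm comparable TetR protein levels by western blot.
4. Run every line with and without ATc at the same stage. Flow cytometry of schizonts gated on DNA content works well.
5. From untreated mean fluorescence, calculate fold activation as (fusion − wild type) / (TetR-only − wild type). A value of one means that the domain adds nothing. If the denominator is close to zero, use fusion minus TetR-only. Test each fusion against TetR-only across independent experiments.
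6. List ATc repression separately, since it describes how well each switch turns off.

Rank only the candidates that significantly exceed TetR-only. For any that are comparable to it, report no detectable contribution from the domain.

Your scramble can tell you whether residue order matters, but scrambles can themselves activate, so it cannot serve as the negative control.

The evidence for this baseline comes from one reporter design, and the mechanism is unknown. It could be negligible with your construct or account for essentially all your signal, and the TetR-only line will tell you which.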